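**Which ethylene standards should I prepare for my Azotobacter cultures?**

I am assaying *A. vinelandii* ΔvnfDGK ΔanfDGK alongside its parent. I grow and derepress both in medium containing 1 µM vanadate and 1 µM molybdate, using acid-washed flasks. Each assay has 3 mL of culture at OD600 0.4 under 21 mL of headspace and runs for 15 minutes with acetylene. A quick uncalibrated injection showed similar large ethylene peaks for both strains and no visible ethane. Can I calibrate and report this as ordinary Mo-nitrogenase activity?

The gases a nitrogenase makes from acetylene depend on its cofactor as well as its protein, so you have to read the genotype together with the metal supply. That becomes a problem in rigorously Mo-depleted medium with vanadate. There, your mutant can match its parent's ethylene output and ethane fraction, plausibly because its abundant NifDK takes up the vanadium cofactor.

Your medium contains 1 µM molybdate, which is ample. NifDK gets its normal cofactor, and molybdenum represses the parent's alternative systems. Similar activity without detectable ethane is just what you should expect, so yes, use the ordinary interpretation.

1. Estimate the signal as ppm ≈ 25 × rate × OD600 × culture mL × minutes / headspace mL. For Mo-replete cells, plan on about 14 nmol/min/mL at OD600 1. Your vials should reach roughly 300 ppm.
2. Prepare standards around that value, such as 50, 150, 300 and 600 ppm. Extend the range if your samples fall outside it.
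3. Incubate cell-free medium with the same acetylene, since the gas itself can contain ethylene.
4. Assay independent cultures of each strain in triplicate, recording the actual OD600. Sample a few time points to confirm that ethylene rises linearly.
5. Inject the same volume of standards, blanks and samples. About 50 µL is enough for ethylene.
6. Subtract the blank and calculate rate ≈ ppm × headspace mL / (25 × OD600 × culture mL × minutes). With your settings, that is ppm divided by about 21.4.
7. Report each strain's mean and spread as Mo-nitrogenase acetylene reduction activity, and state the medium's metal concentrations.

You do not need to deplete the medium, measure cellular molybdenum or purify the enzyme to answer this question.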